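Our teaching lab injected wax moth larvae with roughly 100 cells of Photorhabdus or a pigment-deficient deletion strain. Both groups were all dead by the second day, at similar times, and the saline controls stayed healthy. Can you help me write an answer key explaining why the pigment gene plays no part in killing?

Hold off on that answer, because 100 cells of this bacterium may overwhelm a larva even when the strain is somewhat weakened. Make threefold dilutions of the parent and find one that kills about 90–95%. Have the class compare both strains at that dilution and the next stronger one, with plate counts confirming equal doses. Keep scoring for several extra days, then compare the curves by log-rank test at each dose. Later or fewer deaths with the mutant would suggest that the gene contributes. For now, the key should say that this dose revealed no difference.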